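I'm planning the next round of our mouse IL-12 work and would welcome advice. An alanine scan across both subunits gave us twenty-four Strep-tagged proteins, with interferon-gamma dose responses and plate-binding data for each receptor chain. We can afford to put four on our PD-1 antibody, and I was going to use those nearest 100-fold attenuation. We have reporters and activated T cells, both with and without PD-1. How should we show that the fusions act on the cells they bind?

Hold those four slots until you have stained cells. Equally attenuated mutants can respond very differently to targeting. One that cannot attach benefits from an antibody, whereas one that attaches but fails to recruit the second chain probably won't. Your plate assays only locate the defect.

1. Using the Strep tag, collect flow titrations of the free mutants on cells with IL-12Rβ1 and IL-12Rβ2, extending past wild-type saturation. Remove receptor-negative background and verify on activated T cells.
2. Give the slots to mutants with a severe binding loss that still induce interferon-gamma at high concentrations. Set aside normal binders, however attractive their attenuation. This decision matters most.
3. Because the supporting evidence covers very few constructs, measure each rescue yourself as the EC50 of a matched nontargeting fusion divided by that of the PD-1 fusion. It should depend on PD-1 and be competed away by free antibody.
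4. Mix dye-labeled PD-1-positive T cells 1:1 with unlabeled knockout cells and stimulate for 30 minutes. Cis action raises phospho-STAT4 above the nontargeting control only in the labeled population.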